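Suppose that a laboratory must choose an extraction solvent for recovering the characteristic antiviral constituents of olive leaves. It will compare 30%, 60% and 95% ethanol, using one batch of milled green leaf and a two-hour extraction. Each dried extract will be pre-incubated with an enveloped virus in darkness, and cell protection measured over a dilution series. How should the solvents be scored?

Changing the solvent changes the recovery of many substances at once, while the assay returns a single number. An optimisation guided by that number favours whatever moves it most, which may be a powerful minor component of no interest.

Here that component could be pheophorbide A, a degradation product of chlorophyll. Stronger ethanol is likely to recover more of it, and might therefore win while leaving the desired constituents behind. A few tens of nanograms per millilitre can produce all the protection seen, even in darkness. Because findings vary among laboratories, this needs a local test.

The appropriate score is protection beyond what the pigment predicts. Determine its mass fraction in each extract by HPLC at 650 nm with an authentic standard. Titrate the pure compound in the same assay on three separate occasions, and fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection and h is the slope. Calculate c as dose times mass fraction, then subtract P(c) from the observed protection. Use non-toxic doses at which the prediction is well short of saturation, and prefer the solvent giving strong protection with the largest significant excess.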